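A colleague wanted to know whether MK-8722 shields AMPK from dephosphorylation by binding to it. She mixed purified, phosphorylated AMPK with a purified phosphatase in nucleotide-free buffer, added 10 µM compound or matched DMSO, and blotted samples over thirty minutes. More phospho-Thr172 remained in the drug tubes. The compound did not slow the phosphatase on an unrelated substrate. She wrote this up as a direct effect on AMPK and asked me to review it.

The phospho-Thr172 band in this assay shows how much phosphate the phosphatase has yet to remove. A ligand that makes the site harder to dephosphorylate leaves a stronger band.

In living cells, a stronger band at 10 µM would have a second explanation. That much MK-8722 can impair respiration, and the resulting rise in AMP also promotes Thr172 phosphorylation. There I would ask for the lowest dose that gives strong substrate phosphorylation before accepting a claim about direct action.

Her reactions, however, contain purified proteins in nucleotide-free buffer. They have no mitochondria to inhibit and no adenine nucleotides from which AMP could form, so energy stress cannot contribute. Her unrelated substrate also addresses the ordinary worry that the compound simply inhibits the phosphatase.

Her interpretation stands, and she can keep the concentration. She should normalise phospho-Thr172 to total AMPK, express each value relative to time zero, and compare the drug and vehicle decay curves across independent reactions. She can then report that 10 µM MK-8722 directly protects Thr172 in vitro.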